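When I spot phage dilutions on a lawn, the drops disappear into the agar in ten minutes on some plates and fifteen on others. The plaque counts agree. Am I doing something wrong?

No, ten to fifteen minutes is normal, and your matching plaque counts show that the difference isn't affecting the result. Drops soak in at different rates mainly because plates differ in moisture, depending on their age, thickness and position in the stack.

Just leave each plate level and right side up until the spots have disappeared, then invert and incubate as usual. If you'd like a shorter wait, dry the base plates with their lids ajar in the hood for 15 to 20 minutes before pouring the lawn.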